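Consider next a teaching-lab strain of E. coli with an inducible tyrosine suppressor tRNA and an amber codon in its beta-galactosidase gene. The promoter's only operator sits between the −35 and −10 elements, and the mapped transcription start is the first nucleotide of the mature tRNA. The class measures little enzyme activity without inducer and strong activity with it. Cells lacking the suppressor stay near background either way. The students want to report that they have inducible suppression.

A hasty verdict would send these students back to rebuild a sound construct, simply because it combines an operator with a tRNA. Remember what makes that combination risky. When the operator lies downstream of the transcription start, it gets copied onto the tRNA's 5′ end. You cannot assume RNase P will take it off, and the suppressor may be dead with or without inducer. That is when you add a hammerhead ribozyme, positioned to cut just before the first base of the tRNA.

Now, where is this operator? It is between the promoter elements, upstream of anything the polymerase copies. The repressor can bind it in the DNA, but it never appears in the transcript. The RNA begins where the mature tRNA begins, so there is nothing at that end to remove.

We therefore analyse the experiment in the ordinary way. Normalise enzyme activity to cell density, compare each condition with its suppressor-free control, and report the induced and uninduced values with their variation across replicates. The students have read their data correctly.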